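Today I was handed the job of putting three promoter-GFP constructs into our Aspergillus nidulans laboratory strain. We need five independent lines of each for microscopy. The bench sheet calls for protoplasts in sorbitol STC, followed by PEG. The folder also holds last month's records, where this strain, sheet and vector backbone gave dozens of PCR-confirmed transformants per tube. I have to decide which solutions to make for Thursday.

Do I have any reason to question the sorbitol? The sugar in STC and PEG can make or break transformation when a fungus has no working protocol and the recipe has been borrowed from another species or chosen from regeneration counts. In that position, I would cross mannitol, sorbitol and sucrose with several PEG concentrations and count transformants.

But last month's records already answer the question. They concern this strain, these solutions and this backbone, and they count confirmed transformants, which is the outcome I need. Dozens per tube comfortably covers five lines, and swapping promoters gives me no reason to expect a different buffer requirement. Mannitol's usefulness in Ilyonectria is no argument for replacing something that works here.

I will make fresh sorbitol STC and PEG exactly as the sheet says. On Thursday I will run the three constructs alongside the earlier plasmid as a positive control and a tube without DNA. Then I will pick a few spare colonies for each construct, purify them, and check them by PCR and fluorescence.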